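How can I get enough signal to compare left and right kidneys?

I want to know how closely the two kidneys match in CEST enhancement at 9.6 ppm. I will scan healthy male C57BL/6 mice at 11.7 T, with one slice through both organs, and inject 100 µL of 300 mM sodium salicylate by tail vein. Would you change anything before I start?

Yes, inject aspirin DL-lysine at that same volume and concentration. Although aspirin only becomes visible once converted to salicylate, this formulation roughly triples kidney contrast under your conditions, which helps when judging small differences between sides. The peak still comes at 30–40 minutes. Subtract each kidney's own pre-injection baseline, compare the two over that window, and confirm that muscle stays flat. How well mice tolerate this much aspirin, about 240 mg/kg, is unsettled, so make the switch and monitor them for toxicity.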